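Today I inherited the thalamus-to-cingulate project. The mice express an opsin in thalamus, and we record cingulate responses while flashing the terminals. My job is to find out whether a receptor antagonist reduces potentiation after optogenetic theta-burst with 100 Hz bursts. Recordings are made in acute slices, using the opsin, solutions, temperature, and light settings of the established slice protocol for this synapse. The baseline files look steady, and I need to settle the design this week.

Is there any reason to distrust the induction recipe? There would be if I were carrying it into an awake animal. Results there vary between labs, and anyone making that move should test several protocols in their own preparation. In the awake mouse orbitofrontal–dorsomedial striatal pathway, for instance, the limited evidence points to almost no effect of theta-burst or 5 Hz, and strong depression from minutes of 60 Hz.

My recordings, though, are in slices, at the same synapse and under the same conditions for which the recipe was developed. I am transferring nothing, so I can expect potentiation and have no need to screen alternatives.

I will run the standard design, interleaving vehicle and antagonist slices. For each, I will collect a stable baseline, deliver theta-burst, and follow the response as 100 × amplitude / mean baseline amplitude. I will average slices within each mouse and condition, then report the drug-minus-vehicle difference with a confidence interval. The vehicle slices will provide the ordinary check that induction works in my hands.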